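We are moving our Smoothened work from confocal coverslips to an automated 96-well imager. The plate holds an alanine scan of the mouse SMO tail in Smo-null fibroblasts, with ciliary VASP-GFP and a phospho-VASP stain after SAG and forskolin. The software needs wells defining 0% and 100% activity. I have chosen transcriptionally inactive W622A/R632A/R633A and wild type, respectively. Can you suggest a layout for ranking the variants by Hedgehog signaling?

Use Smo-null wells for the zero. Your triple mutant can push phospho-VASP down about as far as wild type even though it cannot switch on Gli1. Your two anchors could therefore nearly coincide, and dividing by their difference would magnify noise on any instrument.

Put null, wild-type and A635S wells on every plate. A635S was designed to change the pseudosubstrate into a PKA substrate and is the appropriate control for reduced suppression, but do not force it to zero. Treat the triple mutant as a sample.

For each well, average the ciliary phospho-VASP/GFP ratio, R, after local background subtraction in both channels. Then calculate percent suppression as 100 × (R_null − R_variant)/(R_null − R_wild-type). Check that variants reach cilia in similar amounts.

Label that ranking as reporter suppression, and run a duplicate plate for Gli1 qPCR. A variant scoring 100% may still be transcriptionally dead.

Agreement between laboratories is incomplete, so run a plate of just the controls and the triple mutant first to see where they fall.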